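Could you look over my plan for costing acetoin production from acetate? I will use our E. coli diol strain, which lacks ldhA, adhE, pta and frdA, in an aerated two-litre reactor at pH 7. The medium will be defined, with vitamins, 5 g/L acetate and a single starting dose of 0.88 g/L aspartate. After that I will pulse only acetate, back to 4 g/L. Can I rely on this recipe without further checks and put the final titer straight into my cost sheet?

Yes, you can rely on the recipe for that strain and operating mode. Expect roughly 1 g/L of acetoin plus butanediol. You need no trial against yeast extract, which would supply nearly all the product itself and make acetate conversion look misleadingly cheap.

The titer does need a control, because defined medium still gives product without acetate. In flasks, that share is a little below one third.

1. Run your reactor as planned, with a matched acetate-free run.
2. Subtract the control's summed diols before calculating yield on acetate.
3. Measure acetoin separately for the product you would sell. Pulsed cultures shift towards it, but the 1 g/L covers both compounds.
4. Keep aspartate to one dose. Further doses lift the titer somewhat without improving yield on total substrate.
5. Retain the vitamins, as omitting them is said to cost half the reactor yield.
6. Do not extrapolate to a substrate-limited chemostat, where production is mostly lost.

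Cost the pulsed process, charging acetate, aspartate and vitamins against recovered acetoin, and quote the net acetate yield beside it.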